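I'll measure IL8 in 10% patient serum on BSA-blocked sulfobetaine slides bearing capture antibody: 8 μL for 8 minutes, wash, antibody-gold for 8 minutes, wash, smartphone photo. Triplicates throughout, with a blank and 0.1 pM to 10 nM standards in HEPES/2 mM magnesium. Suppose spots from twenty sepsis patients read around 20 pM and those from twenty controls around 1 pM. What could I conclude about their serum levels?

If this experiment misled despite good blanks and standards, the likeliest cause would be serum itself, which neither contains. Serum proteins could hinder IL8 capture or retain gold nonspecifically. Erasing the result, however, would require a roughly twentyfold bias between groups. Tenfold dilution, the antifouling sulfobetaine surface and washing before adding gold all work against that. Suppression shared by both groups would preserve their order, and shared background would shrink the ratio. Antibody-bridging factors could inflate individual samples, but are unlikely to explain a whole group.

Smaller effects on absolute values are more plausible. Recovery could differ from buffer by tens of percent, perhaps twofold, and a little background would matter most at 1 pM. The short incubation is acceptable because standards receive the same timing.

The supported conclusion is that serum IL8 is markedly higher in the sepsis group, by roughly twentyfold. If the readings refer to the diluted samples, they correspond to about 200 pM and 10 pM in undiluted serum, or roughly 1.7 ng/mL and 85 pg/mL. These are buffer-calibrated estimates, and the control figure is somewhat high for healthy people, so spike recovery and an IL8-depleted serum blank should precede quoting them as exact concentrations.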